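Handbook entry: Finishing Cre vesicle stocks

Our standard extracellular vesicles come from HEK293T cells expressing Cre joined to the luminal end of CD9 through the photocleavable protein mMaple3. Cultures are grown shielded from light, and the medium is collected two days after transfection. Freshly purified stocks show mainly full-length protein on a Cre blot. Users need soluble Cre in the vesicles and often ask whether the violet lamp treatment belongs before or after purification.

Illuminate after purification, as usual. Postponing release is a problem with the NS3 linker TimeSTAMP, which stays uncut in vesicles after asunaprevir is washed away and therefore calls for drug-free production. Our linker is broken by light, which passes through the membrane and needs no protease to recover.

1. Keep cultures and harvests shielded, so that Cre stays anchored during sorting.

2. Purify the vesicles and reserve an unlit aliquot, which establishes background cleavage.

3. Expose the remainder to 405 nm light while keeping it cool. Run an exposure series for any new lamp, because too little light leaves fusion and too much can damage protein.

4. Blot equal particle numbers and calculate free/(free + fusion). Choose the shortest exposure at which free Cre per particle levels off, since cleavage may never be complete.

5. Run protease protection with and without detergent to confirm that released Cre is still enclosed.

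6. Use or freeze the stock, and test it on reporter cells, because release within a vesicle does not establish delivery.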